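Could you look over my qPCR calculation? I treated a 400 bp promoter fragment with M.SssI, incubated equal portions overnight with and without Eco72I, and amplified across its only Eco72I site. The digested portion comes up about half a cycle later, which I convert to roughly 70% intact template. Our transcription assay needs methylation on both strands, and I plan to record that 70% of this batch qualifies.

Your qualifying share could be nearer 40%. Molecules methylated on just one strand are partly protected, so some of them survive and amplify. At 1.8 units of Eco72I per pmol for 16 hours at 37 °C, expect roughly half to be cut, whichever strand is methylated. That estimate rests on limited gel evidence, so measure it in your own assay.

Make four synthetic templates spanning your amplicon, with the site methylated on neither strand, the top, the bottom or both. Choose digestion conditions that eliminate nearly all signal from the first and preserve the last. For each singly methylated template, calculate the fraction lost as h = 1 − 2^(−ΔCq), where ΔCq is digested minus undigested and amplification is assumed to double the product each cycle. Using qPCR for these controls matters because a nicked duplex still supplies one amplifiable strand.

Repeat your sample at matching units per site to obtain its loss, C. The incompletely methylated share lies between C and C/h. If C is 0.3 and h is 0.5, only 40% to 70% qualifies at this site.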